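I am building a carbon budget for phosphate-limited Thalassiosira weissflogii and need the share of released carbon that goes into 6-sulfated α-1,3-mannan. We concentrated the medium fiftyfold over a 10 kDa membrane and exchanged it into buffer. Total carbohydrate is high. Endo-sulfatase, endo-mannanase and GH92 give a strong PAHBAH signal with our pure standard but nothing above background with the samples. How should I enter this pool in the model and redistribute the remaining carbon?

Your standard was pure, whereas your samples contain every polymer the membrane retained. The standard shows that the enzymes are active, but they can still fail completely in concentrated exudate. Other sulfated glycans may be responsible, although that is unproven. Leave the pool as undetermined, since a zero could assign its carbon to other compounds.

Fractionate the medium by anion exchange, beginning with a 1.35 M NaCl wash and a 2.5 M elution. Confirm the mannose-rich fraction by acid hydrolysis, desalt it and digest it. Keep PAHBAH, because the main product is mannose-6-sulfate, which a free-mannose assay would miss without a second, exo-acting sulfatase.

Subtract an undigested control and calibrate with digested standard. Pass a known quantity through the column, expecting about 80% back. Then calculate concentration as eluate mannan mass ÷ (fractional recovery × culture volume), and convert it using your standard's carbon content.

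If the signal stays flat, compare standard spikes in eluate and buffer. Matching gains support "not detected," while a weaker gain in eluate requires further cleanup before modeling.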